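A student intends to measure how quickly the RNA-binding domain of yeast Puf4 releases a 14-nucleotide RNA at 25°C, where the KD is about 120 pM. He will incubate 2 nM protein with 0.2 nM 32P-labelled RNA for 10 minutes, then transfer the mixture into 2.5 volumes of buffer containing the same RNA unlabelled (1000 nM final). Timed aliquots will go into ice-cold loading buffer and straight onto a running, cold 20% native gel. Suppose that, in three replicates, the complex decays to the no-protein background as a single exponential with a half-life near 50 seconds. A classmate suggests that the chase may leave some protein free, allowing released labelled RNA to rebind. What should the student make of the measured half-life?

A chase works by competition. Whenever a protein releases its labelled RNA, it next binds labelled or unlabelled RNA in proportion to their free concentrations, since the two have the same sequence. Rebinding matters only if labelled RNA is an appreciable share of that pool.

After the 3.5-fold dilution, there is about 0.57 nM protein and 0.057 nM labelled RNA, against 1000 nM unlabelled RNA. The chase is thus in roughly 1,750-fold excess over protein and is about 8,000 times the KD, leaving only around 0.01% of the protein free. Unlabelled RNA outnumbers labelled by about 17,500 to one, so the rebinding that the classmate suggests is negligible. The decay to background agrees with this, because significant rebinding would leave a plateau of labelled complex.

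The student should take the 50-second half-life as a valid measure of dissociation. The rate constant is ln 2 divided by 50 seconds, or about 0.014 per second at 25°C, which corresponds to a mean complex lifetime of about 72 seconds.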